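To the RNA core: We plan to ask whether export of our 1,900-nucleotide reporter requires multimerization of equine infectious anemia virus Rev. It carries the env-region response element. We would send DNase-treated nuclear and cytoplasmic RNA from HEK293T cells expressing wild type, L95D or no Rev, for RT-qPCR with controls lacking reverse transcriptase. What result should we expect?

Reply: Plasmid carryover is the usual concern, but your DNase step and controls cover it.

Your conclusion, though, would hang on one substitution doing only one thing. Residues often have several jobs, and the function under test gets blamed for all that are lost. In the protein TDP43, broadly replacing aromatic residues blocks droplets and impairs splicing, yet a narrower change blocks droplets while largely sparing splicing.

Your mutant is known to lose nuclear localization as well as self-association. Expect it to resemble the no-Rev sample, making multimerization look essential even though a reporter this short probably needs little of it.

Please replace plain L95D with a version carrying an SV40 nuclear localization signal at its C-terminus. That should recover substantial export without restoring self-association. Localization recovers only partly, so a modest shortfall will be ambiguous. Alternatively, use E109K, which localizes normally but retains some self-association, and expect nearly wild-type export. Include a reporter of about 5,000 nucleotides, which should be impaired. Dependence tends to rise with length, so your conclusion will cover only the transcript tested.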